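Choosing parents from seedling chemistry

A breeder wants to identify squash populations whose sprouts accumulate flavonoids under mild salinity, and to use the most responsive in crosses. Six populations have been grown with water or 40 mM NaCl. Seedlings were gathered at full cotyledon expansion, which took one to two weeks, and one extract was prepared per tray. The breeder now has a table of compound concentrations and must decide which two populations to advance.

Rank the populations on salt responses measured separately in early and late seedlings, even though this requires a new sowing. Seedlings that reach one stage a week apart can differ more in phenolics than treated and untreated seedlings do, and a compound may respond strongly in only one group. Salt can also move seedlings into the late group. A ranking from whole-tray extracts may therefore reward delayed germination or overlook a real response.

1. Germinate about 200 seeds from each population to set two harvest windows. Sow enough for each tray's smaller cohort to give about 0.1 g of dry tissue.
2. In the first window, remove only seedlings with fully expanded cotyledons. Apply the same rule in the second, counting and excluding overgrown plants. If readiness is continuous, pick daily into the predefined windows.
3. Count, weigh, freeze and freeze-dry each cohort from each tray separately, and record its dry mass before extraction. Sample the same organs throughout, and measure shoots and roots, whose proportions may differ.
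4. For each compound and class, fit salt, cohort, population and their interactions. Include a random tray effect, because cohorts sharing a tray are not independent. Total phenolics alone can conceal opposing changes.
5. Estimate the salt response within each cohort and report cohort shares.
6. Where a tray value is needed, calculate C = (1 − w)E + wL. Here E and L are the early and late concentrations, and w is the late share of dry mass. Repeat using that population's control w. The difference is the contribution of the changed mixture.

Advance populations whose gains hold within cohorts, noting which cohort responds.

Support for this approach is thin and comes from melon, so inspect the cohort effects in squash before making it routine. Cohort also combines germination speed, exposure time and possibly genotype. This design cannot separate them or establish that a response is heritable.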